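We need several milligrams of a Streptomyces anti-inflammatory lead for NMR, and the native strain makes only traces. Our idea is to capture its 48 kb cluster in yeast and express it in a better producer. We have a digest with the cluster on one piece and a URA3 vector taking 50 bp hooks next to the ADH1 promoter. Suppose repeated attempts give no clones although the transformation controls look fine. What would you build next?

Build a vector that reads left arm, ADH1 promoter, short PmeI linker, URA3, right arm, with arms of about 1 kb. Among closely related Streptomyces clusters, this gives mostly correct clones even when internal 50 bp hooks give none. The arms must sit outside because the promoter-gene gap takes only about 130 bp. Keep counter-selection, since long arms alone leave such targets buried in empty vector.

You may wonder why the hooks fail. Their shortness is the likely reason, but their sequence or position might be to blame instead. The rebuild is the same whichever it is.

Match both arms to your fragment in genomic order and orientation, and make sure that the PmeI site and URA3 each occur once. Cut with PmeI and transform VL6-48N spheroplasts with 0.1–0.2 µg of vector plus 2–4 µg of digest. Select for the backbone marker on 1 mg/ml 5-FOA. Cells that merely reclose the vector express URA3 and die, while those that trade the cassette for the cluster survive. Exclude leftover background by PCR at both ends and the center, and start production from a verified clone.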